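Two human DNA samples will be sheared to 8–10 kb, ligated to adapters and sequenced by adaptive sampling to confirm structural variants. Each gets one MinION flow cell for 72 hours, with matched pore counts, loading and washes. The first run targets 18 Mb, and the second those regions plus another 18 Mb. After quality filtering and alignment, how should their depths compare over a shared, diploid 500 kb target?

The two runs should give **about the same depth over the shared 500 kb target**. The second may be a few percent lower, which is less than ordinary variation between flow cells.

In adaptive sampling, a pore reads the first few hundred bases of each molecule, and software decides whether to continue or eject it. Depth at a locus depends on how many molecules the pores sample during the run and what fraction of those come from that locus. That fraction is the same for a diploid region in both samples.

It is natural to wonder whether doubling the panel would spread the data more thinly. This would matter if the pores spent much of their time reading accepted molecules. However, 18 Mb and 36 Mb are only about 0.6% and 1.2% of the human genome, so about 99% of molecules are rejected in either run, and most pore time goes to capturing, checking and ejecting them.

As a rough calculation, a 9 kb fragment takes 22 seconds to read at 400 bases per second. Allow about 2.5 seconds for each rejected molecule, including the wait for the next one. Every 1,000 molecules then take about 2,620 seconds in the first run, with six accepted, and about 2,730 seconds in the second, with twelve accepted. The sampling rate, and hence the depth at any shared target, falls by only about 4%. A substantial penalty would require a panel covering a much larger share of the genome.

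With fragment size, pore counts, loading, washes and run time matched, the second run should therefore yield nearly twice as much total on-target sequence, spread over twice the territory. Both runs will provide comparable coverage for confirming structural variants in the shared region.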